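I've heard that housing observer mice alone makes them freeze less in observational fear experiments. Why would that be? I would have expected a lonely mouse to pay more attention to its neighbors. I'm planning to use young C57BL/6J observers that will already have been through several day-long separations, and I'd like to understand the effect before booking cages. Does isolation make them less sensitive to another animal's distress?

**Best answer:** Keep your observers with their cagemates before and between sessions, and separate them only briefly for procedures. Living alone from the day before habituation until testing does reduce freezing in mice like yours, mainly during their own tone–shock trials.

How it does so is unsettled. Isolation may reduce the boost that comes from witnessing distress. It may instead lower conditioning or freezing in general, even in a mouse that has witnessed nothing. Simply comparing isolated and grouped shock witnesses can't tell you which, because both explanations predict a drop.

If you need the answer for your system, do this:

1. Randomize cages from a single cohort to group or single housing, and run both arms together.
2. Give both arms clean cages 24 hours before habituation, so that a fresh cage isn't confounded with being alone.
3. Within each arm, have half witness tone–shock pairings and half witness tones only. Keep priming and handling identical.
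4. Condition all observers with a shock that leaves freezing below ceiling, so that differences remain visible.
5. Score the initial tone-only responses separately, as they are the cleaner measure of socially acquired fear.
6. For the direct conditioning trials, subtract isolated from grouped freezing in each witnessing condition. A drop mainly in shock witnesses means that isolation reduces the observational boost. An equal drop in both means a general effect.

The effect is known in seven- to eight-week-old, repeatedly isolated C57BL/6J mice from mixed-sex, mixed-strain cages, given one priming shock and two daily demonstrations and tested shortly afterward, so don't assume it for other conditions.

You don't need the mechanism to choose your housing. Grouped observers freeze more during conditioning, and they still show enhanced freezing after about 15 minutes alone before testing. Unless isolation is your research question, book cages for groups of four.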